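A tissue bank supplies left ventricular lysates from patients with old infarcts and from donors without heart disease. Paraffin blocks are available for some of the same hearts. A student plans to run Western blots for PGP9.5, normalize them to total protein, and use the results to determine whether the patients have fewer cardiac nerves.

**1. Would equal bands mean equal nerve supply?**

No. Cardiomyocytes also produce PGP9.5, or UCHL1. The band's fold change is R = fN + (1 − f)M, where f is the baseline neuronal share and N and M are the neuronal and non-neuronal fold changes. Suppose f is 0.2. Losing half the nerves then gives R = 0.9, and a non-neuronal increase of just one eighth restores it to 1.

**2. Could the blot at least rank the healthy donors?**

It should not be trusted for that. Muscle appears to provide most of the protein even in uninjured mouse hearts. Human myocytes express it near infarcts, but their baseline share has not been established. Co-staining donor sections would show which cells are positive.

**3. What should the student measure?**

She should stain anatomically matched sections for PGP9.5, troponin T and an independent nerve marker, then calculate each heart's fiber area outside myocytes divided by myocardial area. Myocyte size belongs alongside it, since hypertrophy lowers density. Where only lysate exists, she can normalize tyrosine hydroxylase to total protein and call it sympathetic marker abundance, because expression per fiber can vary.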